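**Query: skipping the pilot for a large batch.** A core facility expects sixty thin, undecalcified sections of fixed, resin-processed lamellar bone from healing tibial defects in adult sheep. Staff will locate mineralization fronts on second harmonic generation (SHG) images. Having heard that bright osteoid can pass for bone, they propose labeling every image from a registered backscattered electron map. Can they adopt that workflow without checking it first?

**Answer.** Check a few sections first. Deep osteoid has few fibrils, yet it carries SHG about 8 µm past the front and can appear brighter than bone. Mineral-based labeling is the leading option, although its usefulness for this batch depends on osteoid being present and the images aligning well.

**Procedure.**

1. Acquire SHG and then backscatter images from each pilot section.
2. Match internal landmarks, such as marrow iron and bone zinc located by X-ray fluorescence. Avoid outer margins, where osteoid disappears in high-energy backscatter.
3. Confirm that landmark mismatch is well below the offset you hope to resolve, then look for SHG outside the mineral.
4. Compare unsaturated, background-corrected intensities in similarly oriented lamellae, excluding the roughly 10 µm boundary zone. An osteoid-to-bone ratio above one confirms the brightness reversal.

**Decision.** If the edges agree and no unmineralized collagen covers the bone, use the SHG edge on those surfaces. If SHG overshoots and the registration holds, extend mapping to all sixty sections and trace the fronts from mineral.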